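Two days after a course of injections deletes an essential gene, a mouse testis can be full of sperm precursors lacking its protein. Several days later, those cells have died, probably without replacement, and most survivors are cells that escaped deletion. The experiment seems hardly to have worked.

Immunologists lose a contrast differently. A sensitive T cell receptor switches on an activation marker faster than a weak one, but overnight the marker levels off and the laggard catches up. Both fields can miss a real difference by arriving after it has closed.

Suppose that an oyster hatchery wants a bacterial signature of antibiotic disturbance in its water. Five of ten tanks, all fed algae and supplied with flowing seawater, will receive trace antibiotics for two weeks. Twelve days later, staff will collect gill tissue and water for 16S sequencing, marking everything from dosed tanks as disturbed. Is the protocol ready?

Here too, a response is left unwatched while the system has time to erase it. Affected bacteria may disappear as the deficient precursors do, leaving treated and control tanks as alike as the overnight T cells. The hatchery could build its signature from ordinary water.

In carp tanks, the water's signal can fade within a week, probably through flushing, while the skin's persists. Whether oysters follow suit needs checking. Unlike the immunologists, however, staff should not simply sample within hours, because low doses can take two weeks to produce a clear shift. They should add water samples before dosing and on its last day, compare every date with same-day controls, and call water disturbed only when it diverges. Altered gills cannot supply that label.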